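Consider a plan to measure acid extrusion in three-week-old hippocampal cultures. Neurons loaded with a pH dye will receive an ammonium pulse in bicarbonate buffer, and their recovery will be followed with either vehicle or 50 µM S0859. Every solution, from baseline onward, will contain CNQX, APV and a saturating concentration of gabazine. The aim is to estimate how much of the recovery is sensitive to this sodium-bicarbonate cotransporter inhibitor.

Recovery reflects net acid removal, so flux equals buffering power multiplied by the rate of pH rise. Subtracting the flux in drug from the flux in vehicle, at matched pH, leaves whatever the drug changed.

With GABA-A receptors working, that difference could include lost GABA-A signalling, which 50 µM S0859 blocks in mature hippocampal cultures. Here gabazine fully blocks those receptors throughout both conditions. Their contribution is zero in each term and cannot enter the difference.

Make the subtraction as planned, with the usual inhibitor controls, and report the S0859-sensitive flux.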